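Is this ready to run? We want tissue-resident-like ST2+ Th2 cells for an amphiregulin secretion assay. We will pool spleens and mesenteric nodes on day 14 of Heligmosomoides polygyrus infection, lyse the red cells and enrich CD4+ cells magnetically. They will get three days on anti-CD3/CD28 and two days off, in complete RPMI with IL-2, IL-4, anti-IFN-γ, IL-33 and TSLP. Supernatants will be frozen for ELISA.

Your plan joins two stages of differentiation in one well, although the cells will have completed the first before you collect them. It is tempting to regard the early ingredients as harmless extras. But a cell's response depends on its history, and a signal that once started its development can get in the way later.

In your case the mouse supplies the priming, IL-33 supplies the tissue signal, and anti-CD3/CD28 is the repeat. In this system the antibodies reduce both the percentage and the absolute number of ST2+ cells, even with IL-33 present. The mechanism is unknown. You would grow GATA3+ cells that mostly lack ST2 and may make little amphiregulin, and you might blame the ELISA or your IL-33.

Please change the culture before you run it. Drop anti-CD3/CD28, along with the unnecessary IL-4 and anti-IFN-γ. Put 1.2 mL of cells at 0.5 million/mL into uncoated 12-well plates, with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33 from day 0. TSLP improves yield only alongside IL-25, so use both at 25 ng/mL or neither. Keep one antibody-stimulated well and one with only IL-2 as controls. On day five, count GATA3+ST2+FOXP3− cells and assay the supernatants, expecting essentially no secreted amphiregulin from the IL-2-only well.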